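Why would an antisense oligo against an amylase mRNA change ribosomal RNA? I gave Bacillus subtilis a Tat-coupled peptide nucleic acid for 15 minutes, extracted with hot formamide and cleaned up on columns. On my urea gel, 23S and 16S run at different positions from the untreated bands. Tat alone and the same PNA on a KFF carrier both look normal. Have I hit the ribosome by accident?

Test your lysis first. Hot formamide can displace these bands after Tat-PNA treatment despite cleanup, and neither free Tat nor another carrier controls for that. Treat cultures with targeting and scrambled Tat-PNA, then divide each between formamide and mild lysozyme lysis (0.5 mg/mL in TE, pH 8.0, 5 minutes, room temperature, followed by RLT buffer). Use identical columns and run equal amounts beside untreated RNA. If both conjugates shift only with formamide, the extraction is responsible. The precedent is limited to Salmonella, so let this comparison decide for Bacillus.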